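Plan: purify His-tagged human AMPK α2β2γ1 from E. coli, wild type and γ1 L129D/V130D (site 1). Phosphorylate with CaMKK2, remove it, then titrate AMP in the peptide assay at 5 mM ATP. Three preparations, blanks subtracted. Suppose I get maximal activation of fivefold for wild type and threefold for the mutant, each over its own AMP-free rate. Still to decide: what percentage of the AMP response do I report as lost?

The obvious calculation uses the activation above each enzyme's AMP-free rate. Wild type gains 5 − 1 = 4 units and the mutant gains 3 − 1 = 2, so half of the response is lost. Comparing three with five gives 40%, but that counts basal activity as part of the response. A completely unresponsive mutant would read onefold, and that has to come out as 100% lost.

Two aspartates in a hydrophobic pocket could do more than block nucleotide binding. Could poorer assembly or weaker phosphorylation by CaMKK2 account for the difference? Either could greatly lower activity per milligram. However, unphosphorylated or dead enzyme contributes almost nothing with or without AMP, so it cancels when each preparation is divided by its own basal rate. If only half of the mutant were phosphorylated, both rates would halve and the fold activation would stay the same. CaMKK2 is removed before the titration, so AMP cannot be changing the extent of phosphorylation during the assay either.

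To lower the ratio, faulty assembly would have to produce kinase that is active but ignores AMP. Turning fivefold into threefold would require that species to supply half of the basal activity. The α subunit on its own is autoinhibited and weakly active, so the preparation would have to consist largely of unassembled α, which would be evident on the ordinary purification gel. The remaining threefold activation also shows that the mutant forms complexes in which γ still regulates α. Both values are maxima, so a simple shift in AMP potency is already allowed for.

The straightforward calculation holds. I will calculate the loss for each of the three preparations, give the mean and spread alongside the fold activations, and report that L129D/V130D loses 50% of the maximal AMP response above basal at 5 mM ATP.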